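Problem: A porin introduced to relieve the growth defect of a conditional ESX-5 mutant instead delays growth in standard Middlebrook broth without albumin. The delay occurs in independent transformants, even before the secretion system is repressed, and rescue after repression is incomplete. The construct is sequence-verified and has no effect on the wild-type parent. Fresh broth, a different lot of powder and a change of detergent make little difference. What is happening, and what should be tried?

The likeliest explanation is sensitivity to the copper and zinc in every lot of standard 7H9. Either alone can inhibit a porin-expressing ESX-5 knockdown, so omitting only copper is not enough. Probably the regulated promoter does not reproduce native ESX-5 expression, and the porin admits metals that the parent can detoxify but the mutant cannot. Without albumin to bind them, free fatty acids are also candidates.

Alternatively, porin production itself may burden the envelope. Incomplete rescue could reflect either cost, or ESX-5 functions that extra permeability cannot replace.

Compare porin and empty-vector strains in both backgrounds, with and without repression, in the current broth and in 7H9 made from components with neither copper nor zinc added. Iron can stay. Even wild type may grow more slowly, so compare strains within each medium. This applies to M. tuberculosis and may differ in other species, so confirm by adding back CuSO₄·5H₂O and ZnSO₄·7H₂O separately, each at 1 mg/L. Match antibiotics, because kanamycin can bind copper and may hide sensitivity.

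In parallel, test the current broth with 0.5% fatty-acid-free albumin. Rescue by albumin points to medium toxicity. If neither change helps, try omitting selective antibiotics during the assay, since the porin may increase their entry too.

If no medium helps, reduce porin expression with a weaker promoter or single-copy integration, and compare unrepressed ESX-5 expression or secretion with the parent's. A substantial deficit calls for retuning the regulated promoter or using another conditional clone.

Grow starters with albumin, wash them and inoculate at matched density. Score lag and growth rate separately, since a longer lag can hide good rescue at a single endpoint.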